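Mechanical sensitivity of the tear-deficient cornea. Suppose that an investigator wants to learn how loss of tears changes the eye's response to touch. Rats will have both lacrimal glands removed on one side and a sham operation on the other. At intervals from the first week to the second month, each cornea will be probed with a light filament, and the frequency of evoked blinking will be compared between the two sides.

It seems natural to accept any blink around a touch as a response, but this can reverse the finding. One week after surgery, the dry eye blinks less than the sham eye while the filament presses. It also often blinks just after withdrawal, which the sham eye rarely does. Combining the two makes an eye with a reduced pressure response appear hypersensitive.

Begin by choosing a hold time and a release window, and keep both constant. Pilot videos showing the filament tip and the lids are worth trying for this purpose. Restrain the rat and press the central cornea ten times per eye with a 0.008 g von Frey filament. Sham eyes should blink during roughly half of the presses.

For every press, make two entries: whether the eye blinked under pressure, and whether it blinked immediately after release. At each time point, express three counts as percentages of all presses: those with a pressure blink, those with a release blink, and those with either. In the last, pooled score, a press with both blinks counts once.

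Because dry eyes blink more spontaneously, compare release blinks with blinks in unstimulated windows of the same length. Do not use spontaneous blinking or capsaicin responses to confirm mechanical hypersensitivity. Both are elevated at one week, even as pressure blinks are reduced.

The cause of release blinks is unknown, so they should be labelled neither pain nor artifact. The fall in pressure blinks coincides with loss of epithelial nerves, which might reduce sensation, although the response might instead be delayed. Neither score is established as the true measure.

The reversal is established only at one week, in male Wistar rats with the opposite eye as control. At four and eight weeks, both scores exceed sham. At every time point, therefore, compare the eyes with and without release blinks. Where the comparisons agree, state the scoring rule and proceed. Where they conflict, report both, and do not conclude hypersensitivity from the pooled score alone.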